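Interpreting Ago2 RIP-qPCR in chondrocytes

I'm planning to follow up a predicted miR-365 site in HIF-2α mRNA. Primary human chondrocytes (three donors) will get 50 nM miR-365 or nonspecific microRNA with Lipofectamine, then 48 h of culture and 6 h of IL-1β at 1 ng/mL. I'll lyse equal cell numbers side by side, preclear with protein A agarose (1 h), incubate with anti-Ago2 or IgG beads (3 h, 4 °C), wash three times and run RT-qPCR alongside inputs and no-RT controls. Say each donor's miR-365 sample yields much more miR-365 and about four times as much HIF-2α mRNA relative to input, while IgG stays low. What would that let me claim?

My first question is whether the beads could simply have captured more Ago2 from the miR-365 samples, which low IgG wouldn't reveal. That would take about fourfold better capture, in the same direction for every donor. With equal cell numbers, both arms transfected and the same beads handled side by side, I'd expect much smaller differences with no consistent direction. Normalising to input also accounts for changes in HIF-2α abundance.

Could leftover mimic load into Ago2 and find the transcript after lysis? Some association in lysates is possible, but it would have to supply most of the enrichment during a few cold, dilute hours, after the mimic had 54 hours to load and act in warm cells. That seems the less likely source.

So I'd claim that raising miR-365 increases the association of HIF-2α mRNA with Ago2 complexes about fourfold in IL-1β-stimulated human chondrocytes, supporting it as a miR-365 target. Showing that your predicted site is responsible would take a wild-type versus seed-mutant reporter, while claims about repression or endogenous regulation would need protein measurements and a miR-365 inhibitor.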